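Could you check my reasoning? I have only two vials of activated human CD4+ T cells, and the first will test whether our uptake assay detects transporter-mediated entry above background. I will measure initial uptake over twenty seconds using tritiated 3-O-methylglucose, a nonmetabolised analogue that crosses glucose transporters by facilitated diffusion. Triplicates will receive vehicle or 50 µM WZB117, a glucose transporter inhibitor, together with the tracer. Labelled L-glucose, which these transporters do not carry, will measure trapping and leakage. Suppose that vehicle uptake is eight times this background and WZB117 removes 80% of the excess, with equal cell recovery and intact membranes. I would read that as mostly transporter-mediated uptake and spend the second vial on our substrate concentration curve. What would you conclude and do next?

If I call background one unit, vehicle gives eight and WZB117 leaves 2.4, so 5.6 of the seven excess units are inhibitable. Could that happen without transporters? Leakage and trapped medium should affect L-glucose equally. Cell loss and membrane damage are excluded by the stated checks, and an effect on hexokinase cannot explain reduced uptake of a nonmetabolised sugar.

I wonder about adding the inhibitor with the tracer, since it has only seconds to act. But slow onset would weaken inhibition, and I am supposing that 80% has already been seen. From what I know of WZB117, it acts at the outward-facing sugar site, which fits a fast block. It does not identify a particular transporter isoform, but the claim does not need one.

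What remains unmeasured is whether twenty seconds really gives an initial rate. Activated T cells are small and, as I know from their biology, rich in glucose transporters. Since this sugar is never trapped, it flows back out as the cells fill. Suppose its equilibration half-time were fifteen seconds. At twenty seconds the cells would be about 60% equilibrated, and I would underestimate the initial rate by roughly a third.

Would the proposed result expose that? No, because cells that were filling up could still give eight times background and strong inhibition. The true inhibition of influx would then exceed 80%, so the transporter reading would only strengthen. The concentration curve would suffer, though. Low concentrations equilibrate fastest, so their rates would be underestimated most, inflating the apparent Km. I cannot tell whether these cells are that fast, but it is a plausible risk with only one vial left.

I would confidently conclude that uptake is mostly transporter-mediated and spend the second vial on the curve. I would just use a few of its aliquots first for five, ten and twenty seconds at the lowest concentration, count them straight away, and run the curve within the linear interval, keeping twenty seconds if it holds.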